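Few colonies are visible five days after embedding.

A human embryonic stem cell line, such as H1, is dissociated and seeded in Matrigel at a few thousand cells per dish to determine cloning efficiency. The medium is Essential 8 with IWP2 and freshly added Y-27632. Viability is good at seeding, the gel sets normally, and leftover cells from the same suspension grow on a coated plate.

**Likely cause:** ROCK inhibition gives incomplete protection to sparsely embedded cells in a medium lacking albumin, as Essential 8 does. Healthy growth on the plate does not rule this out.

**Remedy:** Reseed with 1% serum albumin in addition to 10 µM Y-27632. Weigh out 0.1 g of human or bovine albumin for every 10 mL of medium, dissolve, and filter-sterilise. Retain 2 µM IWP2. Suspend the cells in this before mixing them with an equal volume of Matrigel, and feed the solidified gel with it too. Albumin can normally be discontinued after one day, but try five if losses persist. Expect recovery similar to that with 10% CloneR, which can stand in for the albumin and Y-27632.

**Confirmation:** This fix rests on limited evidence, and laboratories disagree about how well it works. Set up Y-27632, albumin, both, and CloneR as four conditions with three replicates, and compare colonies per 100 cells seeded on day 5.

**Exceptions:** Clumps, monolayers and cultures in albumin-containing media such as mTeSR1 may need no extra albumin.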